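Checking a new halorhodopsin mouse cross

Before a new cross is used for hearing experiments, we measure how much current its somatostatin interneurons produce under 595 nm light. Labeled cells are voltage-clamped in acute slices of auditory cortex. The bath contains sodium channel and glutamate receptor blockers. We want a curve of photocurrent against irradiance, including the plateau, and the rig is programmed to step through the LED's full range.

Run the full series. Bright calibration is a concern in awake cortex, where removing too much inhibition can destabilize recurrent excitation and leave lasting bursting. That risk is unquantified and reports vary between labs, so check light-off activity before and after exposure when you move to awake animals. Here the bath blocks spiking and excitatory transmission, leaving no recurrent activity to destabilize.

1. Measure power at the specimen and divide by the illuminated area, so that settings are comparable across rigs.
2. Hold every cell at the same voltage, because pump current depends on membrane potential.
3. Deliver brief pulses at each intensity, including the brightest, because the upper steps define the plateau.
4. Allow recovery in darkness between pulses, since the pump partly inactivates and loads the cell with chloride.
5. Subtract the preceding holding current from the steady current during each pulse to isolate the photocurrent.
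6. Repeat an early pulse and recheck access resistance to detect rundown.
7. Plot photocurrent against irradiance for each stable cell, so that variation in expression stays visible.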